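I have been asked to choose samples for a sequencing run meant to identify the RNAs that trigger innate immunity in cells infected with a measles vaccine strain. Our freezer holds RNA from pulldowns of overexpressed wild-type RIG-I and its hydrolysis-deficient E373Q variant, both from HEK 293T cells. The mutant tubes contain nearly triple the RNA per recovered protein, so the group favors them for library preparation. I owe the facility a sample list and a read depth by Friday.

Choosing E373Q and tripling the depth could spend our budget on samples that largely lack the molecules we want. That plan treats the mutant's RNA as the wild-type catch plus extra host material. But a sensor unable to release host duplexes probably fills up with them at the expense of viral ligands. I should expect essentially non-stimulatory RNA, and depleting rRNA afterward cannot restore what was never captured.

I will therefore build discovery libraries from wild type, budget depth for those, and keep E373Q as a comparison.

Before submitting, I will transfect 250 ng of each into reporter cells, with control pulldowns for background. A wild-type titration will give me the mutant's relative activity per nanogram. Multiplying that by its relative yield per protein should give about one if the ligands were only diluted. I expect far less.

Reporter activity does not count viral molecules, so I cannot turn it into a read depth. For that, I will measure viral RNA in inputs and eluates and request a shallow pilot run.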